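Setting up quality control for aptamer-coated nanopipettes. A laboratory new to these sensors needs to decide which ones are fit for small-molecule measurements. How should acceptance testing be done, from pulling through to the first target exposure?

Use a pass/fail check at each stage, with the same buffer, freshly chlorided electrodes and voltage sweep throughout, typically ±0.5 V. Treat these limits as starting points and refine them over your first 20 to 30 pipettes.

After pulling, log the pull time and reject visibly damaged tips. Fill a few from each batch with filtered PBS and look for resistance within 20% of the median and smooth, repeatable curves. Low resistance suggests breakage, while high or erratic resistance suggests bubbles or blockage. Confirm size by electron microscopy when establishing the program.

Follow the coating by rectification, using sister pipettes if silanising dry. Bare glass favours negative current with the working electrode inside, aminosilane should reverse that, and aptamer should restore it. These changes are clearer in 10 mM KCl. If they are missing across a batch, replace the silane first.

Equilibrate each finished sensor in measurement buffer for 30 minutes. Require drift below about 2% over ten minutes, then perform three blank exchanges.

Finally, apply a near-saturating target concentration. Judge it and the blanks on the sweep's low-current branch, normally +0.5 V. Switching changes both the DNA layer's charge density and, probably, its ion permeability. These effects add on that branch but tend to cancel on the other, where a good sensor can look dead. Compare both on your first batch to confirm this for your design.

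Accept responses exceeding three times the blank standard deviation, in the batch's usual direction, with substantial recovery on rinsing. A scrambled-sequence control from that batch should stay flat. Keep records of rejects too, since they reveal which step needs attention.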